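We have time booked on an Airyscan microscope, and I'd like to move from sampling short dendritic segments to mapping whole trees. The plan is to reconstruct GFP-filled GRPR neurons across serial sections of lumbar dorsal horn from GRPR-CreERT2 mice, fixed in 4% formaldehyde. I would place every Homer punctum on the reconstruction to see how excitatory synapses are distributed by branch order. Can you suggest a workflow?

Many excitatory synapses on mouse dorsal horn GRPR neurons give very little Homer immunofluorescence, and some give almost none. Synapses on adjacent cells usually look stronger, so the images can seem excellent while your map has gaps. The weakness is in the stained specimen and goes with it to any microscope. A bare-looking branch could therefore be well supplied with synapses.

Build the map with Cre-dependent PSD95-tagRFP. It is independent of Homer detection, labels most spines and exposes sites where the antibody signal is barely visible. This choice must be made before surgery.

1. Inject the cord with 300 nl per site, containing AAV9.flex.PSD95-tagRFP at 4.95 × 10⁹ gene copies and AAV8.flex.GFP at 2.58 × 10⁸ gene copies. Give a control group only the GFP virus.
2. Induce recombination four to five days later with one or two 3 mg doses of intraperitoneal tamoxifen.
3. Allow two weeks for expression before fixing. Cut your serial sections and immunostain glutamatergic boutons.
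4. Inspect both fluorescent proteins before starting a long acquisition. Some dendrites show only one, and you should reconstruct only those with both.
5. Trace the tree in GFP and assign branch orders. Keeping the presynaptic channel out of view, plot every tagRFP punctum within the spines and shafts.
6. Bring the boutons into view and verify that the plotted puncta face them.
7. Measure spine density on equivalent branches in the control group and compare it with that of your tagged cells. Raising PSD95 levels has the potential to modify synapses, and the tag's totals have not been tested against totals from Homer.

For each branch order, divide the verified tagRFP puncta by the reconstructed length, and use those densities for your map.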